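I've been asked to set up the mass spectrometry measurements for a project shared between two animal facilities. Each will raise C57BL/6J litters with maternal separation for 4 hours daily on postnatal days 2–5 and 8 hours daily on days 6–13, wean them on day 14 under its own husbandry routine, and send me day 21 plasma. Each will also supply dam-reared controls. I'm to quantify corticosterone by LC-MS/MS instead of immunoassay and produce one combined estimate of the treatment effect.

My instinct is to start with calibration standards, but "its own husbandry routine" matters more. If one facility gives recovery gel alone, its pups will be light and their corticosterone high. If the other gives moistened complete chow, its pups will be near controls on both counts. That difference is in the animals, so my instrument will faithfully measure it. I could waste weeks hunting a shipping problem, or average two different treatments into a number that describes neither.

I need both sites to agree on product, formulation, amount, feeding window and chow access, and those details must travel with the sample sheets and into the paper.

Which food? The project wants normally growing pups, so it should be moistened PicoLab 5058. I should tell everyone to expect little or no hormone rise. Any litter numbers borrowed from gel work must go, even if discounted. I'll use chow estimates in 16 × (SD/difference)² litters per group, with SD taken across litter means.

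Today I'll send both facilities one chow feeding specification and ask them to adopt it before breeding starts.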